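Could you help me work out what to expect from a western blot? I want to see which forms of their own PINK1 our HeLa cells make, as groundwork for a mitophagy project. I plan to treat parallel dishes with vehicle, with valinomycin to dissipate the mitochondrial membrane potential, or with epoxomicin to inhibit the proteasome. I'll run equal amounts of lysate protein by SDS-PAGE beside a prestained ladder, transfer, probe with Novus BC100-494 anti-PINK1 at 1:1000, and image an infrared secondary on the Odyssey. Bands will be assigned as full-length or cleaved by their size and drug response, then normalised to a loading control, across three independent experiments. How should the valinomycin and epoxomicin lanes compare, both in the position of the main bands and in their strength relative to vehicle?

Healthy mitochondria continually import and dispose of PINK1. The full-length protein, about 63 kDa, is drawn into the inner membrane by the membrane potential and cut there by the protease PARL. The product, about 52 kDa, returns to the cytosol and is rapidly destroyed by the proteasome, so untreated cells contain very little of either form.

Your drugs interrupt this sequence at different points. Valinomycin stops import before PARL can act, leaving full-length PINK1 to build up on the outer membrane. Epoxomicin allows import and cleavage but prevents removal of the product.

Could the antibody be picking up unrelated drug-induced proteins instead? Polyclonal antibodies can give background bands, especially with a target this scarce. To mislead you, though, one unrelated protein would have to run near 63 kDa and rise with depolarisation, or another near 52 kDa and rise with proteasome inhibition, each strongly enough to dominate the expected PINK1 response. That is unlikely, and seeing both bands behave in this reciprocal way makes size and drug response a sound basis for assignment. Bands that stay constant across all lanes can be treated as background.

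After a few hours of treatment, expect the main induced band in the valinomycin lane at roughly 63 kDa, with little or no cleaved form. In the epoxomicin lane it should sit about 10 kDa lower, at roughly 52 kDa, with full-length PINK1 remaining comparatively faint. Prestained markers may shift the apparent sizes by a few kDa, but the separation should be clear.

Each band should be much stronger than its counterpart in vehicle, probably several-fold or more, although the exact ratio will be imprecise if the vehicle signal is near background. Which of the two is brighter depends on dose and treatment time, so quantify each form separately against your loading control.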